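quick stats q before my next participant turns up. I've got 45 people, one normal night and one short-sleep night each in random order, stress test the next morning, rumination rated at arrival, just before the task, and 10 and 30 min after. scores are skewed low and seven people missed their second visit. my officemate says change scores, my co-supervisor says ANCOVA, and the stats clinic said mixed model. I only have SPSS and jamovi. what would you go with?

I'd go with the mixed model. It keeps the seven people with one visit, whom paired change scores or repeated-measures ANCOVA would drop.

In jamovi's GAMLj module, use long format with sleep, time (categorical), visit number, sleep-by-time and visit-by-time as fixed effects. Add random intercepts for participant and participant-by-visit. Make your main contrast the sleep difference in the rise from arrival to the average of 10 and 30 minutes. Report the arrival difference too, since short sleep may already have shifted it, which also makes baseline adjustment tricky.

A repeated social stressor may barely raise rumination, so plot each visit against both arrival and pre-task ratings (scores can dip between them). If visit two shows no rise from either, also report the less powerful first-visit comparison between groups.

Skew matters in the residuals, so check their Q-Q plot and log-transform if needed (add 1 if there are zeros). If many scores sit at the minimum, use an ordinal mixed model. Also check whether the seven mostly skipped short sleep or ruminated more at visit one.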